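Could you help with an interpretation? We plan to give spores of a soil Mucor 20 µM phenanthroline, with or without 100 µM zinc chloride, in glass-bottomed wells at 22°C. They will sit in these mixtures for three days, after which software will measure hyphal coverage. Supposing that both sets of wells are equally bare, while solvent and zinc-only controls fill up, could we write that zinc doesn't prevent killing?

Your measurement lumps two things together, since a spore must survive and then put out a hypha to be counted. When an outcome takes two steps, its absence can't tell you which one failed. Biochemists meet this when asking whether a helicase, which unwinds DNA, can pass an attached protein. Less unwinding looks like a blocked passage, yet the protein can also lower the yield earlier, probably by hindering the enzyme from getting onto the DNA.

In your wells, failed germination could similarly be mistaken for failed survival, and you would dismiss a protective metal. In at least one chytrid, zinc keeps some chelator-treated zoospores alive without letting them grow. For Mucor that is only a suspicion, but your design could claim no more than that zinc didn't restore growth during exposure.

To check, take your planned images, then give every well medium containing neither chelator nor added zinc. Spin down and return any loose spores, and confirm that they remain. Image again about four days later. More growth in the combined wells than in identically handled chelator-only wells would show that zinc preserved the ability to recover. If neither recovers, repeat with less chelator or a shorter exposure.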